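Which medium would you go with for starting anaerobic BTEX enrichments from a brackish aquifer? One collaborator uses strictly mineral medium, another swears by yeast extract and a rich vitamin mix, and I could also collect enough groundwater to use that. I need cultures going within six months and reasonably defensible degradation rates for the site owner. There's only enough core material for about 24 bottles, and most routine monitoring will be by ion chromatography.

I'd start with core material in site groundwater, which gives the most defensible rates, then transfer active cultures into salinity-matched mineral medium with trace elements and vitamins. Skip yeast extract and keep the vitamins low, because organic additives can consume electron acceptor and confound your IC data.

Use about 25 g sediment and 100 mL anoxic groundwater in 160 mL bottles with PTFE-lined stoppers, held dark at aquifer temperature. Add roughly 0.5 mM ammonium, 0.1 mM phosphate and the site's main acceptor, probably sulfate. I'd divide them this way:

- Six get BTEX at 1 to 3 mg/L each, plus nutrients.
- Six get BTEX without nutrients, for site rates.
- Four get no BTEX, two with nutrients and two without, for background demand.
- Four are killed controls with BTEX.
- Four get toluene alone at about 10 mg/L in mineral medium, as a likely early culture.

Measure BTEX by headspace GC at least monthly, even if you have to send samples out. Degrading 0.1 mM toluene uses only about 0.45 mM sulfate, which is easily lost against a brackish background. If you use nitrate, heavily diluted transfers can grow and make substantial nitrite before touching benzene, probably because other organisms use the vitamins first. Include BTEX-free and vitamin-free transfers to check, and take rates from GC, not nitrite.

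Go entirely with mineral medium if groundwater can't be kept anoxic. Expect toluene to go first, and warn the owner that benzene may not start within six months.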